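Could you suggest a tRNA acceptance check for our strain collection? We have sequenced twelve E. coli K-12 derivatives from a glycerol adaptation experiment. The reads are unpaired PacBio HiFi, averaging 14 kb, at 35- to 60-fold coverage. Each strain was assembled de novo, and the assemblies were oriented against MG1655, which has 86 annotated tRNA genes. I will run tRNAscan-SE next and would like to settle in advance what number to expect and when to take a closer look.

Expect essentially the full reference count. A much lower target is needed when unpaired reads of a few hundred bases cannot cross rRNA operons and tandem tRNA arrays, so that contigs break and those loci drop out whole. Your reads average 14 kb. They comfortably span an operon of 5 to 6 kb and the shorter arrays, with unique sequence on both sides, so the ordinary comparison with the reference is right.

1. Run tRNAscan-SE on MG1655 with the version and bacterial settings you will use for your strains. Take that result as the baseline, since predictions can differ slightly from the 86 annotated genes. Treat predicted pseudogenes consistently.

2. Confirm that each chromosome is in one contig or very few. Trim any duplicated overlap at the ends of a circular contig so that no gene is counted twice.

3. Scan every assembly, including any unplaced contigs, and record the total and the count for each anticodon.

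4. Pass strains that match the baseline in both respects. Flag any difference for a brief inspection, since equal totals can hide one gain and one loss.

5. Align each flagged assembly to MG1655 and locate the difference. Check whether the parent strain already carried it.

6. Map the reads back to that locus. If many reads cross it from one unique flank to the other and agree with the assembly, the change is probably real. Tandem arrays can gain or lose copies in living cells. If the reads disagree or are clipped at one position, correct the assembly.

7. Consider further sequencing only where too few reads cross the locus to settle the question.

With these data, a strain showing only half the expected tRNAs has failed the check. Look for an incomplete file, wrong predictor settings or a faulty assembly.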